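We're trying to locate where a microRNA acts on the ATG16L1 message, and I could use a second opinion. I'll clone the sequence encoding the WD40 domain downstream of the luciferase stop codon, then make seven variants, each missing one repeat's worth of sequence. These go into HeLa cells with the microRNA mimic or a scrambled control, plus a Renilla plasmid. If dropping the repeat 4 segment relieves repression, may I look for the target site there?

Yes. Repeat deletions mislead when cells depend on the shortened ATG16L1 protein. In reconstituted HeLa knockouts, one missing repeat essentially abolishes canonical LC3 lipidation, although complete domain removal permits it, with delayed induction and reduced basal turnover. That finding varies between labs and needs checking by anyone mapping the protein's function. Your insert sits after the stop codon, so it is never translated and no partial propeller exists. Normalize firefly to Renilla, compare mimic with scrambled control for each variant, and search the segment whose removal relieves repression for a seed match.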